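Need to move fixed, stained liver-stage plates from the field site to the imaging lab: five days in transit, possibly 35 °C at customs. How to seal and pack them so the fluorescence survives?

Ship them wet, foil-sealed and dark, in an insulated box at 2 to 8 °C. Fixed cells stained with Hoechst and Alexa Fluor dyes generally tolerate a few warm days, so the bigger risks are drying, leaks, microbial growth and freezing.

Wash the wells and fill them nearly to the top with sterile PBS, which limits sloshing. Add 0.02 to 0.05% sodium azide if your shipper permits it. Dry the rims, roll an adhesive aluminium seal firmly over every well and tape the lid on. Protect the optical bottom with a spare lid or clean card, then wrap each plate in foil and bag it with absorbent material.

Pack the plates upright and snug in a shipper rated for at least 120 hours, ideally longer, with a temperature logger. Use 5 °C phase-change packs or refrigerated gel packs, and avoid dry ice or contact with frozen packs. Send early in the week, with permits arranged and paperwork describing fixed, noninfectious material.

If you can, image a few control wells first and keep a duplicate plate behind. On arrival, let the plates reach room temperature, spin for a minute at about 200 g and replace the PBS. Faded signal can usually be restored by restaining, and if cooling is unreliable, shipping fixed plates and staining them on arrival is safer.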